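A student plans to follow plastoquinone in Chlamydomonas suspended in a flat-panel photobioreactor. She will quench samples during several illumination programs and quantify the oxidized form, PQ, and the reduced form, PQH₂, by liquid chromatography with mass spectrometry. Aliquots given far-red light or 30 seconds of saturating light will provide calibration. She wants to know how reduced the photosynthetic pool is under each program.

**1. The usual scale makes saturation 100%, although gentler light can reduce more plastoquinone. How large can the gap be?**

In photoautotrophic Chlamydomonas on filters, saturation leaves around half the total reduced, and inhibiting PQH₂ oxidation with DBMIB hardly alters that. Five minutes of weak white light favoring photosystem II gives around two-thirds.

**2. Does this apply to her reactor?**

The effect is known in one CO₂-supplemented strain on filters and isn't established for illuminated suspensions. She should divide each replicate culture, handle both portions for equal times, and give one the saturating treatment and the other her most reducing program for its normal duration. If the program consistently comes out higher, her reference is not a maximum.

**3. What should she report?**

A first remedy to try is putting F = PQH₂/(PQ + PQH₂) foremost. It needs no calibration lights, although it includes stored plastoquinone. The index, 100 × (F − F_ox)/(F_red − F_ox), can follow, with F_ox from far-red and F_red from saturation. She should retain every value above 100%.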